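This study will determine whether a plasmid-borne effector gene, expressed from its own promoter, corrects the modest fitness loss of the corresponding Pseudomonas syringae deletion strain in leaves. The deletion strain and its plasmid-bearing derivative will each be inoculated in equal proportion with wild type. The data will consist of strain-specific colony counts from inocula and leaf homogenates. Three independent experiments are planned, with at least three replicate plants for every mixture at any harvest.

The primary endpoint will be the late, symptomatic plateau of the wild-type growth curve. Rapid growth and plateau onset will be secondary endpoints. For bean at 5 × 10⁴ CFU/ml, the primary harvest falls on day 14 and the others on days 4 and 7. Because plasmid rescue can emerge well after attenuation does, early negative results alone will not be reported as failed complementation.

Each leaf's test-to-wild-type ratio will be divided by the inoculum ratio and log transformed. For each day, we will compare the complemented value with the mutant value and with zero, accounting for experiment and giving confidence intervals. No significant improvement over the mutant will be classed as no detectable rescue. Improvement that remains below zero will be classed as partial, and improvement indistinguishable from zero as consistent with full rescue, subject to interval width.

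Plasmid retention and an empty-vector control will be assessed throughout. Since the schedule has a slim evidence base, we will confirm mutant attenuation at every harvest and evaluate any transient defect while it persists.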